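Error bars leave out any source of variation that was frozen while they were calculated.

One brain-imaging denoiser starts from a random guess, and so removes different components from the same scans each time. Reruns can reverse which cleaning pipeline looks best. Resampling participants from a single run misses this, because every resample inherits the same guess.

In membrane fusion assays, two vesicle populations carry different fluorescent probes. Replicates can agree on a strong signal that weakens greatly when the probes are exchanged, possibly in part because dyes transfer without fusion. Ordinary replicates never vary the labelling.

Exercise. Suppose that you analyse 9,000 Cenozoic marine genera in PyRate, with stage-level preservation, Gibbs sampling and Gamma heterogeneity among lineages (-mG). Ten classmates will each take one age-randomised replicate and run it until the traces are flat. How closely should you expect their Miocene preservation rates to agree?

Solution. Each student assesses precision within one run, which excludes variation between runs. The chain's starting state is frozen, like the denoiser's guess or the assignment of probes, although the assay shares only the logic. Rates may therefore differ by far more than their intervals suggest, in no predictable direction, and the class might wrongly blame fossil dating.

Gibbs sampling combined with -mG can converge falsely on large datasets, probably because chains mix poorly. Reporting a mean and range suits the denoiser, but averaging unconverged chains gives no valid posterior. Remove -mG, accepting that lineage differences go unmodelled, since Gibbs then agrees almost exactly with Metropolis-Hastings. Run 10 million iterations with 10% burn-in, continue until every effective sample size exceeds 200, and overlay the ten sets of rates before combining them.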